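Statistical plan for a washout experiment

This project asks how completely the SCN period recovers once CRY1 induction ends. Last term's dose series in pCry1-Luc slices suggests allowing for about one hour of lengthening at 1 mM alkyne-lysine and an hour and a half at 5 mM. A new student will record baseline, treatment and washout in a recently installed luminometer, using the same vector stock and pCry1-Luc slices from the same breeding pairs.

Borrowed estimates can mislead when one line carries PER2::Luc and the other has native PER2, because the fusion line appears less responsive to added CRY1. Both stages of this project use pCry1-Luc animals from the same parents. Changing the operator and detector alters no clock protein, so last term's effects stand as our expectations.

We will allocate slices randomly to vehicle, 1 mM and 5 mM. Taking the one-hour effect and assuming an SD of 0.7 h, the rule 19 × (SD/effect)² + 1 gives 11 usable slices per arm for 80% power across two vehicle comparisons. Our customary allowance for failed cultures will be added.

Period will be estimated from five cycles in each recording stage. A mixed model will include dose, stage and their interaction, with a random intercept for slice. We will first test lengthening against vehicle with Holm correction, then estimate the shift remaining after washout. Recovery will be judged from that estimate and its confidence interval. All unfittable traces will be reported by arm.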